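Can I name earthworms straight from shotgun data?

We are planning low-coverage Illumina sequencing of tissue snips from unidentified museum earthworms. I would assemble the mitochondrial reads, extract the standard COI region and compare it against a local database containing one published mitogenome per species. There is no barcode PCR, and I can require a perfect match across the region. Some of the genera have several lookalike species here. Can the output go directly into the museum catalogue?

Check the references first. An accurate assembly and an exact match show that two sequences agree, but the name still depends on one record.

Ticks offer a concrete warning. The 16S barcode of *Ixodes acuminatus* is identical to part of JN248424.2, a complete mitogenome deposited as *I. ricinus*. In a 16S tree, that record joins *I. acuminatus*. My own suspicion is that the record is wrong, at least over that stretch. I wouldn't infer a failure rate for earthworm COI from this, but your perfect-match rule would let such a record straight through.

I would proceed as follows.

1. List every species your worms could reasonably be, and search GenBank for COI under each name and its synonyms. Your software cannot suggest a species that is absent.

2. Gather several independently identified records per species, including short barcodes. Where there are none, you can sequence two to five specimens identified by morphology.

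3. Extract precisely the same COI region from those records, your assemblies and their best-matching mitogenomes, and align them. That region supplies the name, so it is the one to test.

4. Infer a maximum-likelihood tree with bootstrap support. Both your worm and its matching mitogenome should fall among the other members of the named species. Give this the most attention. An identical pair sitting far from the rest of that species is a warning that a database with one record per species cannot show you.

5. If a mitogenome is misplaced, my first move would be to quarantine it until someone can verify it. Find out whether that helped by classifying known specimens that are not in the revised database.

6. For unresolved worms, examine the voucher's morphology and a second marker, which your shotgun reads may already contain.

Enter firm names where the tree agrees and the lookalikes are all represented. Catalogue the remainder as provisional until step 6 supports them.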